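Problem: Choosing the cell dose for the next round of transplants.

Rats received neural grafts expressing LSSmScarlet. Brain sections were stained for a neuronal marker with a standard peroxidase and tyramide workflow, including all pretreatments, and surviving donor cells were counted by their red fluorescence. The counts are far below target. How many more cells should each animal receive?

Do not raise the dose from these counts. The workflow's peroxidase block can erase LSSmScarlet fluorescence, even at just 0.3% hydrogen peroxide for 15 minutes at room temperature, so a healthy graft can look absent. Stain unused sections with no peroxide, detecting the neuronal marker with a far-red fluorescent secondary. Because the loss in fixed tissue is poorly characterised, image the same cells before and after staining at matched settings and confirm that dim ones remain visible. Then recount, and base the dose on the new survival estimate.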